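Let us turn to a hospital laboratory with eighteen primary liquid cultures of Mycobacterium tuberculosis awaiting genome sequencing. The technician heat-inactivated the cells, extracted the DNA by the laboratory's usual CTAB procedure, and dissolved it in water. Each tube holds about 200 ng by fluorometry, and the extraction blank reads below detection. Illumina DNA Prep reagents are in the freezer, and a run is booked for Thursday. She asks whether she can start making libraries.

When would we hesitate? We would pause if a diagnostic reagent had been borrowed for extraction, because each needs its own compatibility test. Alkaline GenoLyse can give good libraries after ethanol precipitation and bead clean-up, despite denaturing DNA, whereas Xpert buffer extracts can show high yields and still fail. But these cells went through CTAB, the conventional route against which those shortcuts are judged. She needs no compatibility pilot or extra precipitation. She should make her libraries, check their concentration and fragment size as usual, and keep Thursday's booking.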